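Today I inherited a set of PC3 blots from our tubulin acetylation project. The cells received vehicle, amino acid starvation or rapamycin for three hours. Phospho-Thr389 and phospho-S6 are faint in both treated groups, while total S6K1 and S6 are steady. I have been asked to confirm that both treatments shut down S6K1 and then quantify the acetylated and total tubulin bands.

Could the shared loss of phospho-S6 hide opposite states of the kinase? That happens with PF-4708671, which blocks catalysis while increasing Thr389 phosphorylation and may remove the form that supports acetylation. These cells received rapamycin, though. It acts upstream on mTORC1 and lowers Thr389 phosphorylation, as starvation does and as these blots show. I can read both treatments as ordinary S6K1 inactivation, with no reason to import the other drug's predicted drop in acetylation. I will divide acetylated by total tubulin in each lane, normalize to vehicle and report each group.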